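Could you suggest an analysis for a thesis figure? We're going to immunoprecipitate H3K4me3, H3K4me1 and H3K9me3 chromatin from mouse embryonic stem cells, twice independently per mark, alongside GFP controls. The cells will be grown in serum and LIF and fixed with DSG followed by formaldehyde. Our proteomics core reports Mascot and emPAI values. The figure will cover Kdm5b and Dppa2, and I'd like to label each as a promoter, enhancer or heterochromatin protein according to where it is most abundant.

Your two proteins are Kdm5b and Dppa2, and neither is a Polycomb subunit. Labelling by the most abundant mark goes wrong in these cells for PRC2, which occupies promoters but comes out slightly ahead with H3K4me1. A repressor and a weak-promoter binder might sound like similar cases, but the ordinary rule gives both of yours promoter calls that agree with ChIP-seq. You can go ahead as you propose.

1. Collect the Mascot and emPAI values for both proteins from all six mark immunoprecipitations and the GFP controls. Mascot tells you how convincing the identification is, while emPAI estimates how much protein was recovered.

2. Require each protein to reach a Mascot score of 50 or more in at least one mark sample.

3. For each mark, add the two independent emPAI values and divide by two. You will then have three means per protein.

4. Require the largest mean to be at least five times the value in each GFP control. This screens out material that comes down regardless of the antibody's target.

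5. Require that same mean to be at least three times the mean for one or more of the other marks. It does not have to beat both by that much. The routine exclusion of cytoskeletal and cytoplasmic proteins removes neither of your targets.

6. Label each protein from its largest mean, using promoter for H3K4me3, enhancer for H3K4me1 and heterochromatin for H3K9me3.

For the figure, give each protein a panel with one bar per mark, showing the replicate values as points and the GFP controls alongside. State the thresholds in the legend, and print the winning mark's category above each panel as that protein's predominant location.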